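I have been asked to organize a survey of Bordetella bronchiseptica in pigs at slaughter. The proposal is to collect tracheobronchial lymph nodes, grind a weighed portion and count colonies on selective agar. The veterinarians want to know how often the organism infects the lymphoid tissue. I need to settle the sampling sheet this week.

A colony count comes from grinding up whatever I put in the tube, including any capsule and adhering tissue, so it carries no record of position. That matters for B. pertussis in young mice, where some strains grow readily from day-5 draining nodes but show up in sections only at the capsule or beyond. I cannot assume the same of pigs, though it gives me reason to look.

I will take matched tissue for plating and fixation at the same visit. I need a bacterial stain and B-cell and T-cell markers that work in pigs. Scanning whole sections at several depths, I will count each lymphocyte zone, the capsular region and outside tissue separately.

These nodes are large, so a section samples very little. I will estimate colonies per node and multiply by the fraction imaged. If that predicts only a couple of sightings, a blank interior calls for further cutting.

My sheet will have two columns, one for culture-positive nodes and one for intact bacteria seen in lymphocyte zones.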